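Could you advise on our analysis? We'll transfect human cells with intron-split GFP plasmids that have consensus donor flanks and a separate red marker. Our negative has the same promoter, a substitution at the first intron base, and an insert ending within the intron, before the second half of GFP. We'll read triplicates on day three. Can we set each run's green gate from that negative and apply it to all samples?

Your gate depends on a disabled construct being truly blank, so I first looked for anything it could still do. Minor lesions often leave some activity, which high expression can turn into a strong signal. In a complete reporter with your flanks, one donor substitution leaves many cells green, probably through continued splicing, and it takes two hits to darken them. Gating on such a control would undercount your positives.

That problem requires a transcript that can be spliced into a whole GFP message. Your negative lacks the second half of the protein, so no amount of donor activity can make it fluoresce. Go ahead and select red cells, set the green threshold on that negative, and hold it fixed across the run's triplicates.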